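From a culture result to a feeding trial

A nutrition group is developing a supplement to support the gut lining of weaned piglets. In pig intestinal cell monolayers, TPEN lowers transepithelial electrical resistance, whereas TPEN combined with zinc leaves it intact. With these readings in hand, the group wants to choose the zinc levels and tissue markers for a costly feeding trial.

Before designing any diet, repeat the resistance assay with vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), side by side. PSP-2 crosses membranes and selectively binds Cu(I), so it tests a possibility that the existing readings leave open. In aerated cultures, TPEN can extract even firmly bound copper, which oxygen then locks onto it as Cu(II). Zinc prevents this by occupying TPEN, and so would protect a copper-dependent barrier too. A mistake would be costly, since high dietary zinc can reduce copper absorption.

Set doses with a viability pilot that includes the loaded complex, and verify depletion by inductively coupled plasma mass spectrometry.

If only the unloaded form of PSP-2 mimics TPEN, the trial should address copper status, and the culture data cannot justify zinc alone. If PSP-2 lowers copper without weakening the barrier, zinc is a better candidate, but confirm it by imaging or transporter manipulation, as manganese and iron remain possible. If loaded chelators also lower resistance, the assay may not reflect a nutrient requirement at all.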